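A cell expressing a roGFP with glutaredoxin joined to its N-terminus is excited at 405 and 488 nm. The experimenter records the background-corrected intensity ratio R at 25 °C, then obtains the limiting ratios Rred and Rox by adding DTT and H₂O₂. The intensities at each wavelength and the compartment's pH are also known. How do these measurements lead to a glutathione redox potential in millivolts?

Each intensity sums light from oxidized and reduced molecules. If OxD is the oxidized fraction and k is the oxidized/reduced intensity ratio at 488 nm, then

R = [k·OxD·Rox + (1 − OxD)·Rred]/[k·OxD + 1 − OxD].

Rearranging gives

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].

At equilibrium, sensor and glutathione share one potential. For a two-electron, two-proton couple,

E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7).

Catalytic rates appear nowhere, which makes it tempting to insert free roGFP's midpoint for E°′. However, E°′ expresses the free energy difference between the oxidized and reduced forms of the actual protein. A covalently attached domain can change that difference, and any error in E°′ passes directly into E.

Therefore use the construct's own midpoint: about −290 mV for GRX1-roGFP2, where the customary −280 mV would read about 10 mV too oxidizing. The shift's size rests on limited evidence and its mechanism is unproven, so check it by titrating both proteins together. Subtracting two potentials from one construct cancels E°′, but absolute values retain it.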